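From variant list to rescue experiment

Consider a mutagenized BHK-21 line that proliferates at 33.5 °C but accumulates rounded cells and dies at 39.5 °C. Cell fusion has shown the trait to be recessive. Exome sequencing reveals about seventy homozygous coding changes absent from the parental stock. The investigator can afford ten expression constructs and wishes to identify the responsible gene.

Retain nonsense, frameshift and canonical splice variants, wherever they fall in a gene, together with missense changes and in-frame indels. A cell can lack a protein entirely and suffer only when heat makes that protein necessary. Searching solely for unstable essential proteins misses such genes twice: it discards their truncations, and it demotes their missense alleles through essentiality scores usually measured at 37 °C.

Shorten the list by phenotype instead. Stain DNA, tubulin and actin after about a day at each temperature. If the rounded cells prove to be stalled in mitosis, favor genes acting in spindle assembly, chromosome segregation and adjacent processes. If the arrest is nonspecific, trust annotation less.

Order the best functional matches first. Divide the remaining constructs between conserved missense changes in essential genes and damaging variants chosen regardless of essentiality. Both groups deserve places, because their relative frequency is unknown.

Wild-type cDNA should rescue, and mutant cDNA should fail. To establish that the requirement itself depends on temperature, recover a parental knockout at 33.5 °C and test for heat sensitivity that re-expression reverses.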